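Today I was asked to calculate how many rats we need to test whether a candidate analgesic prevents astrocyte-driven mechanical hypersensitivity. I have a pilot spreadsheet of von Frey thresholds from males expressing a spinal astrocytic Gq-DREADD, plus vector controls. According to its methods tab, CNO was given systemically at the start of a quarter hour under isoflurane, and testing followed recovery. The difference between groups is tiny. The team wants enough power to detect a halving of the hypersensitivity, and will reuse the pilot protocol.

Most people would halve the pilot difference, put it into a power calculator and order a huge cohort. But this protocol probably produces no hypersensitivity to prevent. Astrocyte activation appears to strengthen nociceptive synapses only when touch and movement accompany its first minutes, and otherwise weakens them. Extra rats cannot fix that, and a useful drug could look inactive.

I need a new pilot first. I'll have habituated rats of both vectors injected awake with 3 mg/kg CNO intraperitoneally, released immediately and filmed for 15 minutes. We'll test at 1.5, 4.5, 24 and 48 hours, with 1.5 hours as the primary time.

Let E be the mean DREADD change from baseline minus the mean control change, and s the standard deviation of individual changes. If hypersensitivity appears, then for 80% power at a two-sided 5% level, I need about n = 16s²/(E/2)² rats per drug or vehicle group.

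The main experiment must also use awake dosing. I'll check the candidate for sedation too, since reduced early movement might mimic prevention, although that is untested.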